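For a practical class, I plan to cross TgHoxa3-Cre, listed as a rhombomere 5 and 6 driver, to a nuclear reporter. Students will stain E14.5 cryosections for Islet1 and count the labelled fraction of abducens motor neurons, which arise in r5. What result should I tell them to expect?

Best answer: Any count like this relies on the driver reaching the cells' ancestors. Where a tool skips part of its advertised range, descendants of that part go unmarked and the contribution is underestimated. This line does skip caudal r6, which MafB-Cre covers, so it can give false negatives for neurons of unknown origin in the caudal medulla.

For that to happen, though, some of the counted cells must come from the skipped region. Yours come from r5, which TgHoxa3-Cre covers.

Expect most or all of them to be labelled, and run the single cross as planned. Have students outline the abducens nucleus and divide its reporter-positive, Islet1-positive cells by all its Islet1-positive cells.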